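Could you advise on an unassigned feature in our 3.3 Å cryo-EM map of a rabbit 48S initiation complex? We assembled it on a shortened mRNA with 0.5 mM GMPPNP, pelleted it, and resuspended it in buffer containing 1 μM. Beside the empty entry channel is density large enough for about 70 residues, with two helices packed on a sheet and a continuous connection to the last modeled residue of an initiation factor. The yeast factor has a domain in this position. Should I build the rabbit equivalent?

Yes, test that domain first. A nucleotide supplied at high concentration during assembly may linger in a vacant RNA channel despite pelleting and dilution, and it would be the first candidate for an isolated blob of about 0.5 kDa. Your feature, however, is a folded body of roughly 8 kDa attached to a protein chain. GMPPNP cannot account for it, so ordinary homology-guided building is appropriate.

Align the rabbit and yeast proteins to confirm that the domain itself is conserved and that it follows your last modeled residue. Prepare a homology model or predicted structure of the rabbit domain, and dock it as a rigid body, using the helices and sheet to set its orientation. Build the linker through the connecting density, and check the register against any bulky side chains you can see. Refine with secondary-structure restraints against one half-map, then check agreement with the other. If the fold and connection hold, report the domain assignment, leaving out any loops that the map does not support.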